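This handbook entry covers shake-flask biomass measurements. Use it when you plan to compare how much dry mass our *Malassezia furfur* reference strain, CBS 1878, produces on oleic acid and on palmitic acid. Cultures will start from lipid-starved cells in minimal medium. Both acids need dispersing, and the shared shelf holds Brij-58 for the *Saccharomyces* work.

A clear flask containing Brij-58 could get a usable acid recorded as unusable. Starved cells can fail to grow with this carrier, although evidence is thin beyond oleic acid.

1. Supply each acid at 1 mM in 1% Tergitol NP-40, because this detergent permits growth on both and supports none itself.
2. Inoculate a Tergitol-only flask, because carried-over lipid may yield some biomass.
3. Process cell-free blanks and inspect cultures microscopically, because palmitic acid aggregates can be mistaken for biomass.
4. Credit an acid only when its confirmed growth exceeds that in the Tergitol-only flask.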